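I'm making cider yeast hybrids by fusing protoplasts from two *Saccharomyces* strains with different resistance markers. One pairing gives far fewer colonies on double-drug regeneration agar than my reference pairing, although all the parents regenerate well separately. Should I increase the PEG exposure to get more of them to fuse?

Measure fusion directly before changing the PEG. Give the parents different cytoplasmic fluorescent labels, then count the fraction of protoplasts with both colors inside one boundary shortly after treatment. Divide this by your reference pairing's fraction, and do the same for colony frequency. If mixing is low, optimize fusion. If only colonies are low, investigate nuclear fusion and regeneration by following individual products. Selection counts fusion multiplied by outgrowth, and merely housing both resistant nuclei does not ensure a colony, so extra PEG may target a step that already works.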